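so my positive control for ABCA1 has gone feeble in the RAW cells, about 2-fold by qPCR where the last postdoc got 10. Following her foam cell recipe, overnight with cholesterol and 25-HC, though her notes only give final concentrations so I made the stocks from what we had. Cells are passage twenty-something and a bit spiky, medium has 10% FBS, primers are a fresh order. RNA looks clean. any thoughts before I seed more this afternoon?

I'd suspect the stocks first, especially the cholesterol.

- Check the bottle, and ask which form she used. Cholesterol in ethanol delivers poorly, while the water-soluble form is mostly cyclodextrin, which can trap 25-HC. Remake the 25-HC in ethanol too.
- Spiky RAW cells may be activated, which blunts LXR responses. Thaw an earlier vial and test for mycoplasma.
- Check that the primers match hers, and run her old cDNA if any survives.

Do seed today, for vehicle, your mix, fresh 25-HC alone at her concentration and 1 µM T0901317 or GW3965. Treat overnight in both 10% and 1% FBS, since serum can mask induction. If fresh 25-HC or the agonist works well, fix the stocks. If everything stays feeble and the primers check out, switch to the fresh cells.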